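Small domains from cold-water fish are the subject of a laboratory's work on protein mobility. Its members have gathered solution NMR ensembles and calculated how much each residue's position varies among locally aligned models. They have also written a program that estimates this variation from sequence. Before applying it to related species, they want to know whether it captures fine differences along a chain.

The natural first move is to correlate prediction with spread. But write spread as class mean plus remainder, with coil generally highest. Then cov(prediction, spread) = cov(prediction, class mean) + cov(prediction, remainder). A loop detector makes the first term positive even when the second is zero.

So measure what class alone earns. Code sequence-predicted helix, strand and coil as 1, 2 and 3. Per protein, calculate d = ρ(program) − ρ(code), using Spearman correlations with ties averaged. Require significantly positive differences by Wilcoxon's signed-rank test. For scale, expect only about 0.7 even from structure-based simulation.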